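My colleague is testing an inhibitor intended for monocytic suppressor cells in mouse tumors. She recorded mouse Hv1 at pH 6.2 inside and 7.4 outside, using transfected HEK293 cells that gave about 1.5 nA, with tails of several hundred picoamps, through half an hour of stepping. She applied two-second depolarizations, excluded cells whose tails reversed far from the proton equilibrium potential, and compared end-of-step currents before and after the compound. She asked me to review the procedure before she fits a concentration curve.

Her procedure is appropriate, and she should go ahead. Reversal criteria become misleading when the current is so small that residual leak competes with the tails. That happens in freshly sorted monocytic suppressor cells, which often give under 100 pA and seem to withstand long steps badly. Those cells call for ramps with leak subtracted from each sweep.

Her recordings come from transfected cells with nanoamp currents that survive prolonged stepping. A gigaohm seal contributes little beside her tails, so reversal is a meaningful test of selectivity. Steps also reveal activation kinetics, helping her distinguish block from slowed opening.

She should keep comparing reversal with the Nernst prediction, about −59 mV times the outside-minus-inside pH difference, or roughly −70 mV here. Strong buffering and recovery time between pulses will limit proton depletion. Repeating the measurement in the compound will show whether internal pH has moved. She can then divide plateau current by baseline current at each concentration, compare with vehicle over the same interval, and fit her curve as planned.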